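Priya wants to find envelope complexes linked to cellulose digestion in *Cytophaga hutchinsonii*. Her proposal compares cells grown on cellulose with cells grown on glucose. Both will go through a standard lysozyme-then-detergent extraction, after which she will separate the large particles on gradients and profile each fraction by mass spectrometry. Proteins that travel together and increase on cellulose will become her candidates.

Travelling together need not mean partnership. In a strain of *Porphyromonas gingivalis*, lysozyme-first extraction fills the PorK/N fraction with OmpA-like contaminants, so Priya should look for similar crowding. If she finds it, she can pilot an alternative, whose value in *Cytophaga* is unknown. She would lyse with detergent, clarify, ultracentrifuge, treat the pellet with lysozyme at 37 °C in detergent, 500 mM NaCl and 5 mM EDTA, and repellet. After running matched proportions of both pellets and the last supernatant, she should switch both growth conditions only if contaminants wash out and candidates remain pelleted and unclipped.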